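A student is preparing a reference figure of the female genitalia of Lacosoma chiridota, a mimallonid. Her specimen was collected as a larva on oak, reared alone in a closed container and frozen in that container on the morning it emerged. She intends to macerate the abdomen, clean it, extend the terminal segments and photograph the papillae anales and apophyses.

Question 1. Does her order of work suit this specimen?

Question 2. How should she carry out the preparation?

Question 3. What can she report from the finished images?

Answer 1. A hasty verdict would wrongly reject her plan just because the moth is a mimallonid. The concern in this family is that females may carry loose setae, apparently received during mating, in pouches beside the papillae anales. Extension can spill most of them. Although the evidence is scant, a female that could have met a male is worth photographing while retracted and again after extension, with the contents saved for comparison with his deciduous setae. This moth, however, was reared alone and died in the container where she emerged. She never encountered a male, so there are no transferred setae to lose. The ordinary order is right.

Answer 2. She should remove the abdomen and macerate it in 10% potassium hydroxide until the soft tissue has cleared, wearing gloves and eye protection. She then rinses it in water and brushes away scales and residue, taking care not to tear membranes or any sacs attached to the apophyses. While the segments are pliable, she extends them slowly under the microscope by stroking toward the tip. After light staining, she submerges the preparation and takes focus-stacked ventral and dorsal photographs with a scale bar. Finally, she stores it in glycerol in a microvial labeled to link it to the adult. She needs neither a preliminary series of retracted images nor vials for expelled material.

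Answer 3. She can describe the shape of the papillae anales, the lengths of the apophyses, and the position and form of any pouches, inspecting the walls on both sides before calling them equal or unequal. The setae she sees can be treated as the moth's own. Her caption should state that the female was reared and unmated, which is known from the rearing history. The figure will serve as an anatomical reference, although it cannot show what wild females carry after mating.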